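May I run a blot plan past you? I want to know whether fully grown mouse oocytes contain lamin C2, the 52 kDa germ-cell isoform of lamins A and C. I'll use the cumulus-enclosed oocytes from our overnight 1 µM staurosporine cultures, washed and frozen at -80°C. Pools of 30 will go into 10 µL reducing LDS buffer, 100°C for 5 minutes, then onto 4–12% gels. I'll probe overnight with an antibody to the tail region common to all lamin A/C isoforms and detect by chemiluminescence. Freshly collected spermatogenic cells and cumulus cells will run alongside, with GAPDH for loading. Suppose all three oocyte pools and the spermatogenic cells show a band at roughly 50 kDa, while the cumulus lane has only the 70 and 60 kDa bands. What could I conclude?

I'll follow the lamin from the culture to the band. The oocytes are enclosed in cumulus, so unless they are stripped, each pool includes thousands of somatic cells rich in lamins A and C. Even after stripping, a few adherent cells could contribute appreciably.

Those complexes spend the night in 1 µM staurosporine, a standard way to induce apoptosis. Caspase-6 then cuts lamins A and C after aspartate 230, releasing a roughly 28 kDa head fragment and tail-containing fragments of roughly 40 to 50 kDa. My tail antibody would miss the first but detect the others, and I couldn't reliably distinguish the lamin A fragment from 52 kDa lamin C2 on this gel. Substantial cleavage is likely after that exposure.

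The fresh cumulus cells never saw the drug, so their intact bands don't exclude cleavage. The spermatogenic band is probably real C2, but comigration doesn't establish identity, and three pools would simply repeat the same artefact.

I couldn't conclude that the oocytes contain lamin C2, because the band is most likely cleaved lamin A from cumulus cells, oocytes or both. I would repeat with fresh, untreated, thoroughly denuded oocytes, alongside staurosporine-treated cumulus cells, and confirm any remaining band with an antibody to C2's unique N-terminus, supported by isoform-specific RT-PCR.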